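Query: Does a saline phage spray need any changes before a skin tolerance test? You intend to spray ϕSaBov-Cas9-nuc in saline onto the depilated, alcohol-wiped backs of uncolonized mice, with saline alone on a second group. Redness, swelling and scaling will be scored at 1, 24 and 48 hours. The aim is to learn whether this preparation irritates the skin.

Spray the saline preparation just as it is. A tolerance test should use the formulation and route whose tolerance you want to know.

The vehicle becomes a problem when the goal is to kill S. aureus on the skin surface. There, this Cas9 phage achieves no detectable reduction as a plain liquid spray, even at a 500-fold excess over bacteria, yet it reduces viable counts when swabbed on in hydrogel. The presumed reason is that drying stops the bacteria from expressing the payload.

Your mice are uncolonized, and your readout is the skin's own reaction. Nothing you are scoring requires a bacterium to make Cas9 or to die. Substituting gel would add new ingredients and the friction of a swab, so you would be assessing a different treatment.

Match the spray volume and skin preparation between groups, take baseline scores because depilation can itself cause redness, and keep the scorer unaware of the assignments. Go ahead with the liquid, and report the scores as a measure of its irritancy.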